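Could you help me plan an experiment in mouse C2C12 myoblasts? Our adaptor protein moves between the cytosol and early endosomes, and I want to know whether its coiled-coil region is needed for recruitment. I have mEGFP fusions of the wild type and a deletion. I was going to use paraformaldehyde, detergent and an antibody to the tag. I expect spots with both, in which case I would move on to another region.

A quick verdict from those spots could dismiss a region that provides most of the recruitment. That false reassurance is known at the Golgi, for a GBF1 truncation in Triton-permeabilized HeLa cells. Missing spots could mislead you too, since methanol or detergent can strip away most of the lysosomal signal of STAT3. Different labs get different results, so take these as reasons to check your adaptor, starting with its endosomal share in living myoblasts.

1. Bring both fusions to similar expression, close to the native level. Prepare mEGFP alone as well, because some cytosol will fall inside every endosome mask.
2. Add a modestly expressed red early-endosome marker that will remain in place through processing.
3. Image live on a confocal at 37°C, acquiring the channels close together because endosomes move. Make sure that the cytosol is measurable and the brightest spots are unsaturated.
4. Draw endosome masks from the red channel only. Start five standard deviations above the image mean, and outline cells using the green channel's mean. Confirm by eye that the masks fit, then keep that rule for all samples.
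5. Take off background and work out 100 × green fluorescence summed within endosomes / green fluorescence summed within the cell. Do this for 20–30 cells per construct, from independent transfections.
6. Compare the deletion with wild type and free mEGFP. Wild type's share may be small, and a deletion near baseline may still bind a little.
7. If you want stained images, repeat the measurement on all three constructs after paraformaldehyde and again after detergent, without changing settings. Use them provided that the shares hold and the antibody tells the same story.

Don't substitute a crude membrane spin, which can also bring down poorly targeted protein. Test the deletion's activity separately, with the native adaptor inactivated. Move on to another region only once the deletion has matched wild type in living cells.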